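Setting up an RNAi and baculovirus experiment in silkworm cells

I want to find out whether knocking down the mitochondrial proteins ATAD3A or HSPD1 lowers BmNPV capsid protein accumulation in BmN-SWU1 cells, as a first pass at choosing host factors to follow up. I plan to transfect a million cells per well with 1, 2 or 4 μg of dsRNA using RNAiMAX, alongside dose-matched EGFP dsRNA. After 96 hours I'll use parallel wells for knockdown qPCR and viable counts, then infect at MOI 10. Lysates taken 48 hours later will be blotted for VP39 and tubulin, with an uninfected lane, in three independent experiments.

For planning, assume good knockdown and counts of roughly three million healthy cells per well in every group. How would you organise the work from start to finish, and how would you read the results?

I first ask what separates the knockdown wells from the EGFP wells besides the target. Losing a mitochondrial protein for four days could leave fewer or sicker cells, changing both the effective MOI and their capacity to make protein. With about three million healthy cells in every group, that is unlikely to explain a substantial VP39 drop. Dose-matched EGFP dsRNA should cancel the general effects of lipid and dsRNA.

Next I wonder whether tubulin really cancels loading differences, since late infection shuts down host expression. Better-protected cells might retain more tubulin, exaggerating a fall in the ratio. Existing tubulin is fairly stable, though, and this would mostly enlarge a real effect. A total protein stain on the same membrane would reveal it.

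Could knockdown fade before harvest at six days? Some recovery is possible, but MOI 10 infects nearly all cells at once, while the targets are suppressed, and host shutoff then works against replenishment. I don't expect that to hide a strong dependence.

So I would go ahead as planned. I would prepare and check the dsRNAs, titre one virus stock, and transfect parallel wells at each dose, matching the lipid to the controls. At 96 hours I would take the qPCR samples and counts, then calculate the inoculum from those counts, about 30 million infectious units per well. After an hour's adsorption I would replace the medium, and 48 hours later collect attached and floating cells together. I would blot equal protein within the linear range, include the uninfected lane, and express VP39 over tubulin relative to the matching EGFP dose in each experiment.

A reproducible drop would mean that knockdown lowers capsid protein accumulation and that the gene merits follow-up, starting with a non-overlapping dsRNA. A flat dose response is fine if 1 μg already gives full knockdown. Unchanged VP39 would lower the gene's priority, while an increase would suggest a restrictive role.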